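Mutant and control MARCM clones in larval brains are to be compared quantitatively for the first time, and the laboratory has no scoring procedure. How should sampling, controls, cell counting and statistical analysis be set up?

Compare the same identified lineage at the same age, score it blind, and treat the animal as the replicate. Choose one primary measure beforehand, usually cells per neuroblast clone, and use a pilot of about five brains per genotype to write the scoring rules.

For sampling, collect larvae hatched within a four hour window, rear them at equal density on the same food at 25°C, and heat shock both genotypes together, for example for an hour at 37°C soon after hatching. Dissect at a fixed age, such as 96 hours after hatching, checking that stages match. Start with 10 to 15 brains with scorable clones per genotype across three independent crosses, adjusting for the pilot's variability. Score every eligible clone, and keep type I, type II and one or two cell clones separate.

The main control is the parental FRT chromosome crossed to the same MARCM stock. Include larvae without heat shock from both crosses to measure background clones. Central brain neuroblasts can silence tub-GAL80 without recombination, giving labelled lineages that remain heterozygous and dilute a phenotype. Confirm protein loss in each clone if you have an antibody, or loss of a GAL4-independent marker distal to the FRT on the GAL80 arm. Analyse verified mutants and report how many clones failed, but never exclude one just for looking normal. If you cannot verify them, divide unshocked by shocked neuroblast clones per brain and report this as a rough false fraction. Support any phenotype with a rescue or second allele.

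Stain for GFP, Deadpan for neuroblasts and your genotype marker, with a nuclear dye, adding Elav for neurons if channels allow. Take sequential confocal stacks through whole clones at about 1 µm steps. Code the filenames, then mark each nucleus enclosed by GFP once using Fiji's Cell Counter. Exclude overlapping or truncated clones by preset rules, and have someone recount about a tenth. Record clones per brain and whether each retains its neuroblast, since lost clones would otherwise hide a strong phenotype.

For analysis, the simplest sound approach is to average within each brain and compare genotypes with Welch's t test, log transforming skewed sizes. With several clones per brain or noticeable batch differences, use a negative binomial mixed model with genotype and batch as fixed effects and brain as a random effect. Use the logistic equivalent for outcomes such as neuroblast presence. Plot every brain, and report the effect size, confidence interval and numbers of clones and animals.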